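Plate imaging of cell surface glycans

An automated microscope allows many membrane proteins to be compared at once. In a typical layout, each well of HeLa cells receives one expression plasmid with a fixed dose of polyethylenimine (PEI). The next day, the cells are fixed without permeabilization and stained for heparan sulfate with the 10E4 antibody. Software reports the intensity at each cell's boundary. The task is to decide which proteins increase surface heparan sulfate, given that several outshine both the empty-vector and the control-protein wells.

A fixed PEI dose does not cancel out of this comparison. PEI promotes internalization of heparan sulfate proteoglycans, dimming the reference wells. Any protein that slows this loss will stand out, even if it leaves resting levels unchanged.

Replate the candidates, empty vector and control protein, delivering each with Lipofectamine and with PEI. Include untreated wells, and fix and image everything together. First check that Lipofectamine with empty vector matches untreated cells, because cationic lipids can also engage proteoglycans. If it does not, use electroporation or stable inducible expression. Confirm similar surface expression between reagents with a probe that does not bind heparan sulfate.

From background-subtracted median intensities, calculate R = candidate / empty vector for each reagent. Estimate reagent dependence as log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

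A rise with both reagents that exceeds untreated wells supports increased resting levels. A rise only with PEI, toward untreated brightness, suggests protection. Evidence for such protection is limited to one protein in one cell line, so let these wells decide each case.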